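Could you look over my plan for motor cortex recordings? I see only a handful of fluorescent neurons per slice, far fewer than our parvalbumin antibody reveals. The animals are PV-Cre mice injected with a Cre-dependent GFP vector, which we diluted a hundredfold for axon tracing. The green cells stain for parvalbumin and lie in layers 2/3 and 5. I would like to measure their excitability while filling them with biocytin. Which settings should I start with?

Start with your ordinary settings for fast-spiking cells. A low cell count raises doubts about identity when a transgenic line is taken outside the region where it was characterized, because the transgene may select different neurons there. G42 in piriform cortex is an example. Your count is low because you diluted the vector. Cre still determines which cells can express GFP, and you are recording confirmed parvalbumin cells in neocortex.

Warm the bath to 32–34°C, balance the bridge and digitize at 50 kHz to resolve spikes around 0.4 ms wide. Estimate input resistance from small negative pulses, dividing the steady voltage deflection by the current. Pulses of 25 and 50 pA should give a few millivolts.

Next, raise the current by 50 pA per sweep until firing plateaus, using finer steps around threshold if rheobase matters. Expect rapid trains with little adaptation. Allow time for biocytin to spread, then withdraw slowly to preserve the soma. You can analyze these neurons as parvalbumin interneurons without adding a comparison line.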